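When you strip a metalloenzyme with a chelator and add metals back to show what it needs, the chelator can decide whether activity returns. The isolated peptidase domain of the clostridial collagenase ColT regains activity after overnight EDTA when given zinc and calcium together. After the same treatment with 1,10-phenanthroline, it does not recover with zinc, calcium or both. Treating the two chelators as interchangeable could therefore lead you to dismiss metals that the enzyme really needs.

One possible explanation is that phenanthroline binds zinc in the active site and permanently distorts the residues holding it. Another is that some phenanthroline survives desalting and ties up the added zinc.

For add-back experiments on this ColT domain, strip with EDTA. Results differ between labs, however, so check recovery in your own hands with a pilot that includes both chelators:

1. Incubate the enzyme overnight at 4 °C with 10 mM EDTA, 10 mM phenanthroline or no chelator, with solvents matched.
2. Desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2.
3. Give each sample, at 0.1 mg/ml, no metal, 10 µM ZnCl₂, 10 mM CaCl₂ or both for 30 minutes at 4 °C.
4. Assay each sample at 25 °C with the same metal concentrations in the assay buffer, and express activity relative to the unstripped enzyme given both metals.

With this domain, expect substantial activity to survive either chelator. After EDTA, either metal alone does little, while the two together raise activity by up to about fourfold. Measure your own baseline, because the size of the rescue depends on it.

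Where rescue fails even with both metals, desalt again, titrate zinc and incubate longer. Recovery then points to chelator carryover or poor reloading, while continued failure suggests lasting damage without showing its cause.

This behavior holds for the ColT domain cleaving the peptide FALGPA under the conditions above. Don't assume that it carries over to other enzymes, full-length ColT, collagen cleavage, milder chelation or other buffers.

Either chelator will still do for showing that this domain is sensitive to chelation, since both lower its activity. Reversibility also doesn't matter when you only want an inhibitor and never need the activity again.

When you do need it back, let the pilot decide. If both chelators allow recovery, either will serve. If only one does, use that one, and don't read the other's failure as evidence against metal dependence.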